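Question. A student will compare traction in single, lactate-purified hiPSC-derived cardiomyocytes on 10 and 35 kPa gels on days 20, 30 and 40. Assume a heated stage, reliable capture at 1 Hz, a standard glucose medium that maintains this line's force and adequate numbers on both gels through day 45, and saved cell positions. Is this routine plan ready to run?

Model answer. Differences in beating rate could distort force, but pacing removes them. The plan also trusts one culture condition for weeks, which misleads when its suitability is inferred from a brief test, since early advantages can reverse. Cardiomyocytes returned to glucose can be stronger on day 20, then weaken and die sooner, especially on stiff gels, whereas uninterrupted lactate can carry them through day 40. Findings vary among laboratories, so one should check that a medium suits the line for the whole duration, at every stiffness.

The stated assumptions meet that check. They cover this line and both gels beyond the final measurement, so nothing is being extrapolated. The student should proceed in glucose medium as planned.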